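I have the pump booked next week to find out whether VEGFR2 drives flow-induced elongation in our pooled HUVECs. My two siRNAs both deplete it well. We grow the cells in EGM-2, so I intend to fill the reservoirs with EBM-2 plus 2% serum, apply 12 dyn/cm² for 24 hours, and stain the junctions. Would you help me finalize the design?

The most useful change is to add an M199 arm. HUVECs lacking VEGFR2 elongate and align poorly in M199, supplemented or not, yet behave much like controls in the medium you propose. Shear phosphorylates the receptor in EBM-2 anyway, so a phospho-blot would give you no warning.

Plate 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2. Include nontargeting siRNA, both VEGFR2 siRNAs and a Tie-2 siRNA, which should impair the response in either medium. Divide each group between M199 and EBM-2, both containing 2% serum and antibiotics, four hours before starting the pump. Use 15 dyn/cm² throughout, since that suits low-serum M199, and watch for some lifting of the Tie-2 cells.

After 24 hours, fit ellipses to over 500 VE-cadherin outlines across five or more fields per channel. Summarize the major-to-minor axis ratio and the parallel and perpendicular fractions by channel. Across independent runs, test whether the knockdown effect differs between media. Support for this difference is still narrow, so keep both arms to verify it in your pool.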